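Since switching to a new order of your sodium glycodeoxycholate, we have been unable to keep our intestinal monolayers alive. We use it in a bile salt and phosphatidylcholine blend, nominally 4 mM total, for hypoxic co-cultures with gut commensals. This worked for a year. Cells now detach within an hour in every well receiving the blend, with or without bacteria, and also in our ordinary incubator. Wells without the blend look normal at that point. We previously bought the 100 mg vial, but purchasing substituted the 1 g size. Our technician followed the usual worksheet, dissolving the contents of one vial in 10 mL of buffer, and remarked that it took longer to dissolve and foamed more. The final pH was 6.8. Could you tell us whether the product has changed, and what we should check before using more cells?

The likeliest explanation is that your stock is ten times too concentrated because of the vial size, rather than a change in the product. Dissolving 100 mg in 10 mL gives about 21 mM, whereas 1 g gives about 212 mM. Glycodeoxycholate is a detergent, so that excess would explain the slow dissolution, foaming and rapid detachment.

Before using more cells:

1. Confirm that the whole 1 g went into 10 mL, and that the product name and formula weight match the old label.
2. Discard the affected blend. Dilute one part stock with nine parts buffer, or weigh out 100 mg for a fresh 10 mL.
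3. Remake the blend with the usual phosphatidylcholine, then check pH and osmolality. Diluting the finished blend would leave the proportions wrong.
4. Change the worksheet to specify a weighed mass and target concentration instead of "one vial".

Then test the corrected blend on two or three spare wells alongside blend-free controls, checking attachment and barrier function at one hour and after your usual exposure.

If only 100 mg was actually used, or the corrected blend still damages cells, compare a short dilution series with any remaining old material, using fresh phosphatidylcholine. Please also send us both lot numbers and the worksheet so that we can investigate the batch.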